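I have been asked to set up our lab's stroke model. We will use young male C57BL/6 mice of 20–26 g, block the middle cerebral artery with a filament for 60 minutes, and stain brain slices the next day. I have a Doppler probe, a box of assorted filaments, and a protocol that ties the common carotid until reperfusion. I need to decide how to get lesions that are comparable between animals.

An infarct forms wherever supply fails, so my slices will record every vessel I compromise. About half of these mice lack a basilar connection to the posterior cerebral artery and feed it from the carotid. The inherited tie could therefore add hippocampal and thalamic infarcts, roughly doubling those animals' lesions.

I will leave the common and internal carotids open throughout. That permits collateral flow through the pterygopalatine artery, so it gets a releasable tie. I also need a short coating, because a long one can cover the posterior artery's origin.

After ligating and dividing the external carotid, I will insert a 0.23 mm filament with a 1.5 mm coating through the stump, advance until flow falls by over 80%, and secure it there. At 60 minutes, I will withdraw it, close the stump, and release the tie.

The evidence is thin and results differ between labs, so I will run a pilot and inspect posterior sections. My probe cannot see that territory.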